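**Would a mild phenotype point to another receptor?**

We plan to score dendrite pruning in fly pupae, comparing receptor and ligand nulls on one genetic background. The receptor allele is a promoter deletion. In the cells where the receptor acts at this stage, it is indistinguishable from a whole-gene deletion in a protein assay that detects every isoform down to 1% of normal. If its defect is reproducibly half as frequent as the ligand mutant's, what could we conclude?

**Best answer**

You could conclude that the ligand probably has another route.

A promoter deletion does raise the question of whether something supposedly removed is still working, much as traces of an enzyme probably slip through a filter and go on converting sugars. That explanation needs leftover protein. The classic draper Δ5 allele has some, and leaves most mushroom bodies normally pruned, although a coding null is fully penetrant. This is why a weak "null" needs verifying before anyone pursues redundancy.

Yours already has that verification, with a sensitive assay covering all isoforms in the right cells at the right time. Go ahead and choose candidate receptors, build double mutants with this allele, and ask whether any reaches the ligand mutant's penetrance and severity.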